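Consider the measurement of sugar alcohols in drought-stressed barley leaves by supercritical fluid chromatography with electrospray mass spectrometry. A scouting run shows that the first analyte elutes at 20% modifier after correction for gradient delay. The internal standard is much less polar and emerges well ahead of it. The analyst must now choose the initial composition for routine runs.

An electrospray can pulse when the eluent is mostly CO2, scattering peak areas even with make-up solvent and steady retention times. Starting low to retain the standard therefore risks adding noise to every ratio. Begin instead a few points below the first analyte's requirement, here at about 16%. Because the evidence is limited, compare the precision of raw areas and ratios over about six spiked-extract injections at both this start and a lower one. Check that resolution holds, and if the standard joins the solvent front, choose one eluting among the analytes.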